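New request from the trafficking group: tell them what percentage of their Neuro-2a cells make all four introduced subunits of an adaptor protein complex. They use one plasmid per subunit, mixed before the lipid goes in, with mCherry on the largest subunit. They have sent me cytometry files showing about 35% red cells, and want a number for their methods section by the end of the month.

I cannot quote 35%, because it says nothing direct about three of the subunits. Cells loaded with DNA still skip plasmids, and with four, the complete ones might be just a third of those expressing anything. A heavier dose is no remedy. That proportion is untested in these cells, so I need a fresh run with four distinguishable reporters, one per plasmid. Single-color samples will handle spillover, and leave-one-out transfections will fix the thresholds. I will send the percentage of live singlets clearing all four, with the any-color percentage listed separately.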